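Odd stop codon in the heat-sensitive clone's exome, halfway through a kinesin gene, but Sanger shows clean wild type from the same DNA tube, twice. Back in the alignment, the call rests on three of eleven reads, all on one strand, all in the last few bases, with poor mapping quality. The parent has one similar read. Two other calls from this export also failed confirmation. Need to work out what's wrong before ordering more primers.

The stop is almost certainly an alignment artifact, so I'll trust the Sanger. Three failures suggest this export is unfiltered or too loosely filtered.

1. I'll check the original VCF for PASS status, and confirm adapter trimming, duplicate marking and the reference build.
2. I'll call clone and parent together, starting with mapping quality of at least 40, depth of 20 and five variant reads spanning both strands, away from read ends. Calls with parental support go, and clean but shallow ones get a reserve list.
3. All three failures should disappear. If they don't, I'll check for paralogs and realign from the FASTQs.

Then I'll inspect the survivors in IGV and order primers for the best few, favoring homozygous changes in genes that fit the clone's defect. Alongside missense changes in essential genes, I'll keep well-supported truncating and damaging missense variants even in genes dispensable at 37 °C, since losing a gene needed only when warm can also cause heat sensitivity.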